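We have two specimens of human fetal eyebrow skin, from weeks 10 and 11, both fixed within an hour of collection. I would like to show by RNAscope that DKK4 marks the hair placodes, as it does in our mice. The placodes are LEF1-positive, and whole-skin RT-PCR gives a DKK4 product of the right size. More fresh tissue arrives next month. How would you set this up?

Plan for a negative result. DKK4 is essentially undetectable in sections of uncultured human fetal skin despite WNT activity, and PCR can amplify mere traces. Co-stain with EDAR to locate placodes and confirm RNA preservation.

Next month, culture some skin for about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2. It should stain clearly above the weak signal of a vehicle control. If it does, report blank native placodes as below detection. Otherwise, troubleshoot the probe and stimulation. Evidence remains limited, so let these controls decide.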